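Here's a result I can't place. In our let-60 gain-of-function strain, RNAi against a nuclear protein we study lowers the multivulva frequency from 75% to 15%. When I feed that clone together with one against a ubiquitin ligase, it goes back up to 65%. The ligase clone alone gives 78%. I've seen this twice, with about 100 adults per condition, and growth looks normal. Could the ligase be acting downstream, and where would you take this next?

It could, but my first bet is that mixing weakened the RNAi against your nuclear protein. Half the dose, plus competition from a second dsRNA, could easily turn 15% into 65%. The ligase alone doesn't distinguish these explanations.

- First, feed your clone neat and mixed 1:1 by OD with empty vector, an irrelevant dsRNA or the ligase clone. Score 100 adults blind in three runs. If the control mixtures also give about 65%, there is no evidence for an interaction.
- If only the ligase restores Muv, confirm with a nonoverlapping fragment and check that your protein is still depleted, ideally with a tag in the vulval precursor cells.
- Then cross a ligase mutant, if viable, into the let-60 strain and feed your clone neat, checking with an unrelated clone that RNAi still works. If it is lethal, put both fragments in one plasmid and compare with a neutral-fragment version.

A real interaction would fit the ligase acting downstream or in parallel, but also upstream: if it degrades your protein, losing it could stabilize what RNAi leaves behind. Reversal in a null of your gene would exclude that. Counting induced vulval cells at L4 will give you finer resolution than percent Muv.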